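Does weak labelling mean that little protein has reached a cell's surface? Mouse TMC1 can arrive there and still take up little biotin label, probably because the lysines that should react lie against the membrane or form salt bridges. Close relatives label well.

Likewise, proteins with lipid anchors normally move into a detergent layer, but when aggregated they partly remain in water and seem unanchored. Unfolding them corrects this, probably by exposing the lipid. Each test needs physical access to what it detects.

**Exercise**

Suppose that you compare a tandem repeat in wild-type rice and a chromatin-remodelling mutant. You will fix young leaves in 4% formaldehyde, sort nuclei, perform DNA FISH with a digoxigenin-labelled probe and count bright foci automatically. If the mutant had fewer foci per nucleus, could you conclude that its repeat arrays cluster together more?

**Solution**

The count assumes equal access in samples whose packing may differ. Wherever sites are shielded, they drop out of a measurement, and the more shielded group is undercounted more.

| Case | Possibly hidden | Mistaken reading |
|---|---|---|
| TMC1 | Lysines | Poor delivery |
| Aggregate | Lipid | No anchor |
| Fixed mutant nucleus | Repeat DNA | Merged foci |

Undetected arrays could thus pass for clustered ones. These cases share a pattern rather than a chemistry, so the analogy only justifies a check.

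There is a closer warning in Marchantia lacking the lamin-like protein NMCP. Formaldehyde fixation that suits wild type can abolish a high-copy repeat's signal, while 0.1% recovers it. For rice, test 0.1%, 0.3% and 1% beside the planned 4% in both genotypes, at constant time and temperature. Record foci and the fraction of intact nuclei with signal. If fixation is responsible, lighter treatment should narrow the gap. Assess clustering at one concentration that preserves nuclear outlines and gives high, comparable detection.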